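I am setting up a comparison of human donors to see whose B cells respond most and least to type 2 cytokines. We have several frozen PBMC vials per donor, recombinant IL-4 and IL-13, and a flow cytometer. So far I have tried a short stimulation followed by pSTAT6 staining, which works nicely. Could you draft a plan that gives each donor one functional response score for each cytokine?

Base the score on CD23 induced after a day of culture. Donors make different amounts of IL-13Rα1-LOR1a, a receptor variant missing part of its cytoplasmic tail. It can still activate STAT6, yet it drives many target genes poorly and interferes with the full-length receptor. Someone can therefore look excellent in your short assay and mount little response afterward.

1. Pilot a few donors at several doses, including 20 ng/mL, and at 24 and 48 hours. If almost every cell turns CD23-positive, which deserves particular attention with IL-4, reduce the dose or score background-subtracted median fluorescence.
2. Thaw the panel and purify B cells by negative selection.
3. Divide each preparation among untreated, IL-4 and IL-13 cultures. Reserve separate aliquots for pSTAT6 at 30 minutes.
4. Harvest the cultures together, normally at 24 hours. Save some cells for RNA, and stain the rest for viability, CD19 and CD23.
5. Within live B cells, calculate score = percent CD23-positive with cytokine − percent CD23-positive without it. Never substitute a day-zero baseline, because starting CD23 is highly variable and declines quickly in culture.
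6. Rank the scores separately for each cytokine, and repeat the highest and lowest donors from new vials.
7. Plot the scores against pSTAT6. Strong phosphorylation with little induction points to a downstream defect. When both fail, check cell quality.
8. For discordant donors, measure the two receptor transcripts by isoform-specific RT-qPCR. Use the RNA saved at harvest, as their ratio changes during culture. Surface receptor staining will not separate them.

The donor evidence is slim and concerns IL-13. Support for IL-4 rests on engineered cells, and IL-4 can bypass IL-13Rα1 through the common gamma chain receptor, so use your plot to see how much disagreement there actually is. Avoid germline IgE transcription as a readout for IL-13 alone, and do not present these scores as predictions of IgE secretion or allergy.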